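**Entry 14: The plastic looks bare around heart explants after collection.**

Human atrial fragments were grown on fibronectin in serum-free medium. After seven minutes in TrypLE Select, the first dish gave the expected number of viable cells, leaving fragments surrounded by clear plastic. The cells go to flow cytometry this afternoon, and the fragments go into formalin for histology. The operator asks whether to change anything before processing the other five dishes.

**Assessment.** Clear plastic immediately after enzyme treatment means that the outgrowth has lifted as intended.

The state of the surface becomes a concern when explants remain in serum-free culture to produce another crop. TrypLE probably removes fibronectin, so newly emerging cells may be unable to attach and later yields can drop sharply. The evidence for that mechanism is indirect, but the precaution in such cultures is to reapply 10 µg/mL fibronectin after each collection.

Here, the fragments are being fixed today. Each dish is harvested once, and nothing will need to attach to it again. The cells being collected grew before the coating met any enzyme. Recoating would therefore add cost and delay without changing the result.

**Action.** Process the remaining dishes by the ordinary procedure.

1. Inspect each dish and note the extent of the outgrowth, so that you can judge when it has detached.
2. Draw off the medium and rinse with saline containing no calcium or magnesium.
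3. Add 1× TrypLE Select and incubate at 37°C until the cells release, up to roughly seven or eight minutes.
4. Dilute the enzyme and transfer the suspension to a labeled tube, leaving the fragments behind.
5. Rinse gently to recover loose cells and add the rinse to the tube.
6. Count viable cells and continue with the usual staining procedure for flow cytometry.
7. Move the fragments into formalin according to the histology protocol, and dispose of the dish.

**Verification.** Before discarding each dish, confirm under the microscope that little outgrowth remains attached. A cleared surface and a viable count in the usual range indicate a successful collection. Report the count as the yield of a single harvest, divided by the starting tissue mass if dishes are to be compared. No correction or extra treatment is needed.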